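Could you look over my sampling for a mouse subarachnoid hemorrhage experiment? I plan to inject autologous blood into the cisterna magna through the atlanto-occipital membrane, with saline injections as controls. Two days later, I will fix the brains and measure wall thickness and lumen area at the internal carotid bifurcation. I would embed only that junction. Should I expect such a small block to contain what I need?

Yes, you should expect it to contain what you need. A bifurcation block falls short when someone needs the tear made by a blindly advanced filament. In mice, that filament can pierce the proximal intracranial internal carotid artery, so the hole may lie outside the block. In that situation, you would keep the whole intracranial artery and the start of the middle and anterior cerebral arteries.

Your blood goes directly into the cisterna magna. Nothing travels up the carotid, and there is no filament tear to find. You are measuring a location chosen in advance, where you should see an unpunctured wall.

Fix both groups under the same conditions, including perfusion pressure, since this affects vessel dimensions. Inspect the brains for subarachnoid blood to confirm delivery. Then take the junction from the same side in each mouse, orient it consistently, and measure cross-sections at a fixed distance from the branch point with the group identities concealed. Go ahead with the bifurcation blocks.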